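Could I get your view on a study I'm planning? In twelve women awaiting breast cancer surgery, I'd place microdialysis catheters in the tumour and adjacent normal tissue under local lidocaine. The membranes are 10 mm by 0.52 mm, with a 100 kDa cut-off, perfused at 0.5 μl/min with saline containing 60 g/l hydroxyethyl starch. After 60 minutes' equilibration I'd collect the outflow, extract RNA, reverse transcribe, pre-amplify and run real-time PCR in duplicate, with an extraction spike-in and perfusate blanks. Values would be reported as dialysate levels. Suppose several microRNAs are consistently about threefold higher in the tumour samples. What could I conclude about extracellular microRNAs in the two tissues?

Dialysate contains only what crosses the membrane, so the first concern is exclusion of microRNA carriers. Vesicles will be excluded, and argonaute 2 complexes, at about 100 kDa, and oligomeric nucleophosmin will pass poorly. However, a nominal cut-off is not absolute, and pre-amplified PCR can detect very small recoveries. Signal above blanks shows that some microRNA passes. Identical membranes impose the same selection in both tissues, so this limits which pool is measured without itself creating a difference.

Recovery could also differ between tumour and fatty normal breast, which the extraction spike-in cannot reveal. For large, poorly permeating species, much of the resistance lies in the membrane, reducing the influence of tissue, while the starch limits fluid loss. Some bias is plausible, but explaining the whole result requires a consistent threefold advantage. That should raise most detectable microRNAs together, so unchanged microRNAs and similar outflow volumes would argue strongly against it.

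Insertion releases microRNA from damaged cells and blood, and an hour may not clear it all. Both sites are injured, although tumour is more cellular and vascular. This would be a serious explanation mainly if the increases involved red-cell species such as miR-451a or faded across the collection.

The reasonable conclusion is that these microRNAs are about threefold higher in tumour dialysate, most likely reflecting greater local abundance in the extracellular fraction that the probe can sample. Reporting dialysate levels is appropriate. The result does not establish absolute interstitial concentrations, total or vesicular microRNA levels, or active secretion by cancer cells.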